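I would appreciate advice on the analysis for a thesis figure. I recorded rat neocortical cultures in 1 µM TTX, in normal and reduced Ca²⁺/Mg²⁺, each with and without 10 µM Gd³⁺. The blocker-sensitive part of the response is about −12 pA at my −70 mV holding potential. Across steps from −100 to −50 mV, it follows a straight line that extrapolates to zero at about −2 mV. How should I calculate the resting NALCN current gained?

Use your measurement at −70 mV directly.

That reading becomes misleading when low divalents also recruit a Gd³⁺-sensitive outward current, which cancels part of NALCN near rest. The difference current then reverses well below 0 mV, and you would have to estimate NALCN from around −100 mV. Your response is linear and points to −2 mV, essentially where NALCN should reverse, so the usual analysis is adequate.

For each neuron, subtract the holding current in normal divalents from that in reduced divalents. Do the same for the pair recorded in Gd³⁺, and subtract this second shift from the first. Plot the individual values with their mean, about −12 pA, and a confidence interval. Put the current-voltage relation in an adjacent panel so that your examiners can see why the direct reading holds.

In the legend, give the divalent concentrations and describe the result as a gain in Gd³⁺-sensitive current consistent with NALCN. Because the blocker is not selective, assigning it firmly to that channel would take a knockout or knockdown.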